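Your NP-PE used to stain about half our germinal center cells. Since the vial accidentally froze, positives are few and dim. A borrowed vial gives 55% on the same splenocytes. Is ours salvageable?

Probably not, so I would replace it. Freezing can denature and aggregate phycoerythrin, and the borrowed vial's 55% shows that your cells and cytometer are fine.

If you're stuck, spin yours at 10,000 g or more for ten minutes in the cold and titrate the supernatant against the borrowed vial. That removes aggregates but won't restore fluorescence, so even a passable stain may undercount weak binders. Treat any frequencies measured since the freeze as unreliable.

Borrow enough to finish the current experiment, and order a similar NP-to-PE ratio, since that determines which affinities you detect. Titrate the new vial and store it dark at 4°C, away from the back wall of the fridge, where things tend to freeze.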